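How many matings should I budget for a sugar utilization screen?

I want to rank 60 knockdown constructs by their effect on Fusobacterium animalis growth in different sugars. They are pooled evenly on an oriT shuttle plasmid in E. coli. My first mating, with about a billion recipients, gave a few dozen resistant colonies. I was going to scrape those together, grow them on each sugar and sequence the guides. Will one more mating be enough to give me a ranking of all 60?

Best answer: Before mating again, treat the recipient with 12% (vol/vol) ethanol for 15 minutes, wash it, and only then add the donor. That may give you about four times as many transconjugants per recipient. The familiar 42°C heat shock is a poor bet in this species.

Your ranking depends on this yield, because a guide that never entered the population cannot be scored, however deeply you sequence. Two matings like your first will almost certainly leave gaps. Having all k guides with 95% probability takes about k × ln(20k) independent transconjugants, or 425 for your pool. At the untreated rate of 10^-8 to 10^-7, budget roughly 4 to 40 billion recipients. Ethanol could cut that to a quarter, although siblings and unequal guide abundance push it back up.

Support for the gain is limited to one strain, so first run ethanol, heat and untreated portions of several cultures. Record viability before and after, along with total colonies, and shorten the exposure if killing cancels the benefit. Then confirm that all 60 guides are present before starting the sugar comparison.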